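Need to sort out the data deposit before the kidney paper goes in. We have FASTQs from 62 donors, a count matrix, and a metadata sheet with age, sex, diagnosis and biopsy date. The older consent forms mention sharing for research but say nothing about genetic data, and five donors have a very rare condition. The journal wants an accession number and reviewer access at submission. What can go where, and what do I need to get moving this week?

Plan on controlled access for the FASTQs and donor metadata, using EGA or, particularly if NIH funded, dbGaP. Raw reads contain identifying variants, and your ethics committee must decide whether the older consent covers depositing them at all.

This week, I would do the following:

1. Send the committee every consent version, with the number of donors under each. Request a written decision on controlled sharing of reads, open sharing of counts, and the five rare cases. This is likely to be the slowest step.
2. Contact your data protection or research governance office. EGA needs a data access committee, an access agreement and institutional paperwork, while dbGaP needs an Institutional Certification.
3. Open the submission now, since it can take weeks to months. Prepare checksums and file descriptions, but upload donor data only after approval.
4. Prepare gene-level counts for GEO or ArrayExpress, if open release is approved. Tell the curators that raw reads are withheld for privacy. GEO provides a private accession and reviewer token, but check the sample labels before sending anything.
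5. Make a minimal public sample sheet with fresh IDs, age bands, sex and broad diagnosis. Remove biopsy dates, using intervals in the controlled version if needed, and keep the linking key at your institution.
6. Keep the five rare donors' counts and metadata under controlled access unless the committee agrees otherwise, because diagnosis alone could identify them. Check the manuscript's supplementary tables for the same problem.
7. Ask the editor whether a counts accession and reviewer token will suffice while the controlled deposit is pending. Anonymous reviewer access to controlled reads is often impractical.

If the older consent is judged insufficient, ask about reconsent or a waiver. Failing that, deposit the eligible donors, share summary results for the rest, and explain the restriction in the data availability statement. Avoid promising reads on request unless the consent permits it.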